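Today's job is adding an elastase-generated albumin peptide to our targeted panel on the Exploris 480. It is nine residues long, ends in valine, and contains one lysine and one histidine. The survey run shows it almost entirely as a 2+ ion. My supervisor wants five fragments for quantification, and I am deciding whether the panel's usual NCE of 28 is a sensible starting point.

A hasty decision to slash the energy because this peptide lacks a basic C-terminus could leave it poorly fragmented. Optima in the mid-teens become likely when charge exceeds the total of Arg, Lys and His, leaving a proton free to assist cleavage. My ion has two charges and two such residues, so that condition is absent. Their internal positions do not affect the count. I will keep NCE 28, confirm five good fragments in the first injection, and record the reference spectrum at that setting.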